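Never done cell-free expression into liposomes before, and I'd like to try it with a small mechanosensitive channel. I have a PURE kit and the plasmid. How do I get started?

Start with a 25 µl reaction containing preformed liposomes, since small channels such as MscL can insert unaided as they are made. First check that the plasmid has a T7 promoter, a ribosome binding site and ideally a T7 terminator. Clean up the DNA and elute in nuclease-free water, because RNase carried over from minipreps is a common cause of failure.

Dry down DOPC/DOPG at 3:1, hydrate to 20 mg/ml in 50 mM HEPES-KOH at pH 7.6 with 100 mM potassium glutamate, and extrude through 100 nm pores. Assemble the reaction on ice with about 250 ng plasmid, RNase inhibitor and 2 to 4 mg/ml lipid, then incubate at 37 °C for three hours. Run the kit's positive control, a no-DNA reaction and one without liposomes alongside.

Float the vesicles through a sucrose gradient, since aggregates would pellet with them, and compare fractions on a Tricine gel. Detect by Western blot or fluorescent lysine labelling, bearing in mind that some PURE kits contain His-tagged components. If nothing is made, check the DNA and try an AT-rich start to the coding sequence. If it aggregates, use 30 °C and more lipid.

Flotation shows only association, so follow with a functional test. For MscL, calcein release from the G22C mutant triggered by MTSET is convenient, while patch clamping tests tension gating directly.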